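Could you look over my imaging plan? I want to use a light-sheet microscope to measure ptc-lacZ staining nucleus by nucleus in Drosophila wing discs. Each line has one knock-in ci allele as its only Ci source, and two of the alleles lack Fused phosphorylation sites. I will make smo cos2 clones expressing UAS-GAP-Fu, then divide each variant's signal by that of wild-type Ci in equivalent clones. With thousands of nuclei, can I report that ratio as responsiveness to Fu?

A quick ratio could label a responsive variant as unresponsive, however many nuclei you count. Without Cos2, overexpressed membrane-tethered Fu can stimulate wild-type Ci yet leave variants missing Fu sites unchanged or less active. Your ratio also mixes baseline activity with stimulation.

Spend the microscope time on more genotypes. For wild type and each variant, image your planned clones, cos2 clones without GAP-Fu, and smo clones expressing GAP-Fu. The second group supplies each allele's baseline. The third keeps Cos2 and can reveal responses that your design misses. Normalize everything to control anterior-posterior borders from the same experiment, and stain full-length Ci to check abundance.

Next, image each allele's border in normal discs and in fu^(mH63) discs, which lack Fu kinase activity. A variant that barely responds in clones can reach about three-quarters of normal border activity through Fu. Keep the clones too, because the border can hide partial defects.

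Report responsiveness from your original design only where both wild type and the variant exceed their own cos2 baselines. If only wild type does, use the Cos2-containing clones and the border.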